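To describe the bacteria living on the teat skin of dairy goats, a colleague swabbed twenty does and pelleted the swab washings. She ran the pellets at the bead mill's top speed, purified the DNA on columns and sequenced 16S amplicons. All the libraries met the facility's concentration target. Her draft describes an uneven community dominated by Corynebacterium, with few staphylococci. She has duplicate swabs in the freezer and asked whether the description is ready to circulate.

I advised one more experiment, because library concentration says little about representation. In raw cow's milk, purely mechanical lysis favours Corynebacterium and gives less Staphylococcus, less Streptococcus and lower Shannon diversity than beating after enzymes. Even there the effect varies between labs, and goat skin needs its own validation.

She should pool some spare washings and divide them into replicate pellets. Half should follow her original procedure. The others should first spend 30 minutes at 37 °C with lysozyme and 100 U mutanolysin, 30 minutes at 55 °C with 10 µL proteinase K (12.5 mg/mL), and 10 minutes at 70 °C.

She can then compare genus shares, generalized UniFrac distances and exp(−Σ p ln p), where p is each taxon's proportion. Differences beyond replicate scatter would mean that her description depends on extraction.

Greater evenness would not itself prove accuracy, and top speed also needs justifying. She should digest a known mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives, beat portions gently and hard, and process the remaining swabs at the more faithful setting.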